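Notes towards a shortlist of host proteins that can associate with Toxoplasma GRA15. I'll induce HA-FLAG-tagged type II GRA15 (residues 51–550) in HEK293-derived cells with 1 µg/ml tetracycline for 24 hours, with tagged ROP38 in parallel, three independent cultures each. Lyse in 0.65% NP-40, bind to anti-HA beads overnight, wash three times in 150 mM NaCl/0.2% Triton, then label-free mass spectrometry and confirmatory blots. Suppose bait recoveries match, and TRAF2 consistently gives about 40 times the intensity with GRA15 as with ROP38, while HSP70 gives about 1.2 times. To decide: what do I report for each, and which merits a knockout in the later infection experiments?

With bait recoveries matched, TRAF2's consistent 40-fold enrichment indicates selective association, while HSP70's 1.2-fold fits a chaperone binding both baits. Could expression away from the vacuole mislead? Parasite-delivered GRA15 faces the host cytosol from the vacuole membrane, so cytosolic TRAF2 is a plausible partner in either setting. The shortlist also claims only that proteins can associate, and the infection experiments will test relevance. TRAF2's role in NF-κB signalling fits type II GRA15's known activity.

Report HSP70 as recovered similarly with both baits, with no evidence of GRA15 specificity. Report TRAF2 as associating with GRA15 51–550, directly or within a complex, at about 40-fold over ROP38. TRAF2 merits the knockout.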